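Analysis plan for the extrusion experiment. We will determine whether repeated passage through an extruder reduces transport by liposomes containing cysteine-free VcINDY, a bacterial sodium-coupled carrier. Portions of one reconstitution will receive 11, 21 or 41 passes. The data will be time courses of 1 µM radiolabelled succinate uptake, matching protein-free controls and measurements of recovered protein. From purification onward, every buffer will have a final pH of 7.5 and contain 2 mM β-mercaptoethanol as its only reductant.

Rates will be interpreted directly as the transport activity of each sample. That reading would fail if the buffer itself silenced the carrier, as happens when cysteine-free VcINDY liposomes are assayed in 5 mM of the reducing agent TCEP and succinate uptake disappears. Our samples will never meet TCEP. Their reductant is β-mercaptoethanol, which fully preserves this protein's uptake between 0.5 and 5 mM. It can raise uptake, but its concentration will be 2 mM in every group, so the comparison is fair.

For each time point, we will subtract the counts retained by the corresponding protein-free liposomes. We will convert the remainder to moles of succinate using the specific activity of the label, fit a line to the early linear portion, and divide the slope by the amount of protein recovered. Each rate will be reported relative to the 11-pass sample, with its uncertainty.

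A decline with increasing passes will be attributed to extrusion. We will use the buffers as written and proceed with the standard analysis.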